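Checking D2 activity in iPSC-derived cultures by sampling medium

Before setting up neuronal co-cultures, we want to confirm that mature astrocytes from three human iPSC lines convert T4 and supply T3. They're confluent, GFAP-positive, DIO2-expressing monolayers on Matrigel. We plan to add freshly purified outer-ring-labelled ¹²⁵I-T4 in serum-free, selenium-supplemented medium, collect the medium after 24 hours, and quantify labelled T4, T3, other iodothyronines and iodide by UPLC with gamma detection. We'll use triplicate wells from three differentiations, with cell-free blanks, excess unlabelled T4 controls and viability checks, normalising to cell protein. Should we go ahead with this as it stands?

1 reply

For labelled T3 to appear in your medium, T4 has to enter the cells and meet active D2, and the product has to survive and get out again. Medium sampling could therefore underestimate conversion if the astrocytes retain much of their T3. But they normally have transporters that carry it both ways, 24 hours allows plenty of exchange, and the medium volume dwarfs the cell volume. Exported T3 is also the fraction your neurons would receive.

The labelling deserves a moment, because counts are not quite molecules. With one radioactive iodine in either of two equivalent outer-ring positions, D2 yields labelled T3 half the time and labelled iodide the other half. That is a fixed factor of two and cannot change a yes into a no. Iodide alone would be ambiguous, but you are resolving T3 itself, with fresh tracer and cell-free blanks covering contamination and spontaneous breakdown.

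Could D3 hide the product? It would turn T4 into reverse T3 and T3 into 3,3′-T2. Both reactions leave the outer-ring label in place, so those products would appear among your other iodothyronines. You could then distinguish cells that make and destroy T3 from cells that do nothing, and low net supply would be a real finding.

The remaining question is whether the conditions suppress the enzyme, since DIO2 transcript does not guarantee activity. D2 needs selenium, saturates at nanomolar T4 and is degraded faster when it processes substrate. Tracer dosing in selenium-supplemented medium suits it well, and omitting serum avoids heavy sequestration by binding proteins. Excess cold T4 may compete for uptake as well as for D2, but either way, losing the T3 peak supports a saturable cellular process, which is enough here.

Yes, go ahead as it stands. I am confident that a T3 peak above the blanks, suppressed by cold T4 and reproduced across differentiations, would show that a line converts T4 and supplies T3.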